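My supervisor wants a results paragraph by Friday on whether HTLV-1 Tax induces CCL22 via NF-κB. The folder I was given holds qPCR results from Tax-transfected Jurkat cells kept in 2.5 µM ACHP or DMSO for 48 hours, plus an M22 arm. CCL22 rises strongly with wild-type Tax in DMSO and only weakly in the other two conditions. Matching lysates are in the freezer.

It is tempting to count the drug and mutant as independent confirmation. But NF-κB helps preserve Tax protein in T cells, so either could leave too little Tax to induce CCL22 by any route. Normal Tax mRNA would not settle it.

Published experience is mixed, which means I need to look at our own cells. I'll run those lysates for Tax, keeping the signal linear, and assay its transcript alongside. Equal protein would let me keep the straightforward reading.

Weaker bands would call for a new transfection that includes a descending wild-type series without ACHP, all at one total DNA amount. From CCL22 plotted against Tax protein, I can predict what each weakened sample should have given. The induction it keeps is (actual fold change − 1)/(predicted fold change − 1). Roughly one means that missing Tax could account for everything, and much less suggests NF-κB also acts downstream. A prediction near baseline tells me nothing.

If that isn't finished by Friday, I'll write that ACHP and M22 reduced CCL22 induction, which could reflect weaker downstream signaling, less Tax protein, or both.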